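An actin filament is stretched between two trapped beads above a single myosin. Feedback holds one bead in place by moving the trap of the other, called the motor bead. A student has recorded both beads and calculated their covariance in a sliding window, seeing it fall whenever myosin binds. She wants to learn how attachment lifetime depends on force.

**1. Ordinarily, every full recovery of covariance counts as a detachment. Why can that fail here?**

During feedback, covariance can recover for a few milliseconds with myosin still attached. One interaction then becomes several, so detachment looks too fast. Forces of the earlier pieces look too small because their baselines are sampled under load.

**2. What should she do before measuring events?**

She should bridge each gap that is both shorter than two covariance windows and free of any return of motor-bead force to the nearby unbound baseline. Brevity alone is insufficient, since myosin can truly release and rebind quickly. After bridging, she can reject events shorter than two windows, measure the others, and fit rates allowing for that cutoff. Rejection alone leaves the surviving pieces too short.

**3. How can she check her decisions?**

She should verify that load continues through bridged gaps, remembering that near-zero forces and slow feedback can conceal real release. The limit is a practical rule from cardiac myosin, so she should vary it and also fit without bridging.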